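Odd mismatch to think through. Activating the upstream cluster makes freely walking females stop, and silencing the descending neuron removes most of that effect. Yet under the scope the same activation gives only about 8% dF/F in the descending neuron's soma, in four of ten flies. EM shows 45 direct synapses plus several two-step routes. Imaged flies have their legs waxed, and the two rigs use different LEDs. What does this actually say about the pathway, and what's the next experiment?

The descending neuron is probably in the pathway, with your imaging underestimating its response. Somatic calcium reports spiking poorly in flies, immobilization may suppress a walking-dependent response, and the scope LED may be weaker. Neither silencing nor 45 synapses establishes that the direct route dominates.

1. Match wavelength and irradiance at the fly, and confirm that the upstream cluster responds under the scope.
2. Next, image the descending neuron's dendrites or axon in females walking on a ball, with no-retinal controls. Compare walking and standing trials: responses only during walking suggest state gating.
3. If flies stop but calcium stays flat, patch the neuron. Unchanged firing would suggest that it permits stopping without carrying the command.

Inhibition can also mask excitatory input, so before calling these synapses nonfunctional, reimage the dendrites after 15 minutes in 150 to 300 µM picrotoxin plus 50 µM CGP54626, treating controls identically. To test directness, look for depolarization that persists in 1 µM TTX.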